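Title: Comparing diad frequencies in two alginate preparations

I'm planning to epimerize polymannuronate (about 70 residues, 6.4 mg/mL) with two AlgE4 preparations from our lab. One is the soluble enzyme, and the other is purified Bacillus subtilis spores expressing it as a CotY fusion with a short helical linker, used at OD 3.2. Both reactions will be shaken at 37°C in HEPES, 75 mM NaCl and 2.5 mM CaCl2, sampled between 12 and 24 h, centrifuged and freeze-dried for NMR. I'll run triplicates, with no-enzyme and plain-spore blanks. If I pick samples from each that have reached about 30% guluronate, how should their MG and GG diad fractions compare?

AlgE4 slides along polymannuronate, epimerizing every second residue. Tethering might shorten these runs, but a 70-residue chain can diffuse to the enzyme and slide through it. Shorter runs would also still alternate. Producing GG requires epimerizing next to an existing G, which AlgE4 does poorly, especially with plenty of mannuronate stretches left. Tethering should therefore mainly affect rate, which matching conversion removes.

Spores can bind or release calcium, and calcium could aggregate some product into the discarded pellet. To bias the comparison, however, this would have to remove a substantial, compositionally distinct fraction. Short, G-block-free chains, with 2.5 mM calcium against roughly 32 mM uronate, should remain largely soluble.

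Centrifugation removes spores but leaves soluble enzyme active, so prompt inactivation is sensible. Any extra conversion is nevertheless included in the measured G content. Freeze-drying retains HEPES and calcium, but HEPES resonates away from the anomeric signals, and a chelator controls calcium broadening.

The two preparations should give essentially the same diad fractions. At 30% guluronate, expect MG and GM each near 0.28–0.30 (about 0.6 combined), GG from zero to roughly 0.02, and MM near 0.40.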